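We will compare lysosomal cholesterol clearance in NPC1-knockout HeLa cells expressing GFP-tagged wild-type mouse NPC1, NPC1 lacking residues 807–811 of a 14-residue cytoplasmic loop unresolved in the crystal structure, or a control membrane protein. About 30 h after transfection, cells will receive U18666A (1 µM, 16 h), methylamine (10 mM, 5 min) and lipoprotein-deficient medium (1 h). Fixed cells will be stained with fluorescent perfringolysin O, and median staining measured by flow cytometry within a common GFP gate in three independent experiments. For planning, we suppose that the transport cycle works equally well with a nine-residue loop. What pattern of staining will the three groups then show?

Cells expressing wild-type NPC1 or the deletion should show similarly low perfringolysin O staining, while cells expressing the control protein should remain bright.

U18666A inhibits NPC1, so all three groups begin the chase with cholesterol-loaded lysosomes. Once the inhibitor is washed out, functional NPC1 exports that cholesterol, and the lipoprotein-deficient medium limits resupply. Control cells have no NPC1 to reactivate. Removing residues 807–811 leaves nine of the fourteen loop residues, which we suppose is enough for normal transport, and the common GFP gate matches expression.

Misfolding could leave the mutant bright if it kept much of the protein out of lysosomes. However, this is a short deletion in a probably flexible surface loop, sparing the transmembrane helices and the C-terminal targeting signal. A loop long enough to permit the whole transport cycle is unlikely to strain the fold, so we expect normal delivery.

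We will express each median relative to the control in the same experiment, expecting comparable reductions for both NPC1 constructs across the three repeats.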